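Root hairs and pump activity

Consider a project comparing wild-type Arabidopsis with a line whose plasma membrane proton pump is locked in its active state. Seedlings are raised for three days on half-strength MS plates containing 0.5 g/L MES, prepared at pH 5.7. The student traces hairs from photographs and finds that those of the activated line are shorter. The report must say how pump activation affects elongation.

Such lengths arise from roots that have been altering their agar since germination. An activated pump releases more acid than 0.5 g/L MES can absorb, and the falling pH ends hair growth prematurely. Reading the result as direct inhibition is therefore unsafe. Repeat the comparison on standard plates and on plates with 10 mM MES (1.95 g/L anhydrous), keeping starting pH and seedling age identical. Test whether the genotype difference changes between media. If the activated line now equals or exceeds wild type, its original deficit points to medium acidification.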